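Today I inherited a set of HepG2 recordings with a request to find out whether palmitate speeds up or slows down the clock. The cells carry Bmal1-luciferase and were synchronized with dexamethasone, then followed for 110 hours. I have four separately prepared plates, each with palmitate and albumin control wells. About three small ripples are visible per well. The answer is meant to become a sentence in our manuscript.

I should measure period five separate ways and name a direction only if they agree. That means a damped cosine fit plus the average gaps between peaks, between troughs, between upward crossings of the mean and between downward crossings, all on detrended, smoothed data from hours 24 to 96.

Using the fit alone is tempting, but three ripples provide only two intervals. If palmitate reshapes the last ripple and delays its trough by an hour, the trough period grows by half an hour without any change in clock speed. Another landmark could move the opposite way. If the wells all deform alike, both results could be significant.

For each measure I will shuffle labels within plates 10,000 times and apply a Bonferroni correction. The five differences go side by side, since an average would bury any conflict. Agreement earns a direction and a range, a lone effect stays tentative, and significant effects in both directions mean our sentence says the change is unresolved. I have no grounds for picking a winner, so I would then ask for a second reporter.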